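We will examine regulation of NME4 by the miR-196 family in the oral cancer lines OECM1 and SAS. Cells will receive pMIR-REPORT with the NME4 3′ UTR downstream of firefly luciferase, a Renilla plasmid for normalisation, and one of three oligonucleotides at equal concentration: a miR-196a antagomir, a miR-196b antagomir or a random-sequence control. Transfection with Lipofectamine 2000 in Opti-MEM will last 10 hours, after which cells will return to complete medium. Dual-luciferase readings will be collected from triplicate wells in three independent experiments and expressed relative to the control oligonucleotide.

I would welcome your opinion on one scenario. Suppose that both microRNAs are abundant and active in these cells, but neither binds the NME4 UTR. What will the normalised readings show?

The signal starts with plasmid entering cells, so the first losses are complexes left in the medium or trapped in endosomes. Both plasmids travel in the same complexes, and every well receives equal oligonucleotide, so these losses should largely cancel in the ratio. Firefly mRNA is then made, translated and degraded. The antagomirs free the real targets of miR-196, but in your scenario the NME4 UTR has no direct repression to lift. Finally, cell loss and incomplete lysis remove both enzymes in similar proportions.

One possible exception is that miR-196 recognises something else in either reporter transcript. This would require a functional site in the transcribed sequence, since a match elsewhere in the backbone would do nothing. A particular seven-base match occurs roughly once in 16,000 bases, and chance sites in coding sequence usually act weakly, so an appreciable effect is unlikely.

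Another is that releasing the real targets changes growth, translation or promoter activity. General changes affect both luciferases and mostly divide out. To produce a convincing rise of, say, 1.5-fold, the effect would have to favour firefly over Renilla by that much. Different promoters make this possible, but nothing here suggests so large a selective response.

I would therefore expect both antagomirs to give normalised readings close to 1, indistinguishable from the random-sequence control apart from ordinary scatter. The abundance of the microRNAs does not change that, because inhibiting them relieves no repression on this reporter.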